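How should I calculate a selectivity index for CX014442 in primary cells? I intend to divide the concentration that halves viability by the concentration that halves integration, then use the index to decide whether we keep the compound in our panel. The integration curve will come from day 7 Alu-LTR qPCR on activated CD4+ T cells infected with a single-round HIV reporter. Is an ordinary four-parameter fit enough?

The fit is fine, but fix the harvest first, or you could drop the compound for looking less selective than it is. Vehicle cultures of these cells lose integrated copies steeply between days 3 and 7. Above its IC50, CX014442 cultures don't. Relative to vehicle, inhibition therefore looks weaker at a week, which can raise your fitted IC50 and lower the index.

Sample replicate cultures on day 3 as well. Use nested Alu-LTR qPCR normalized to CCR5, subtract the background estimated from uninfected cells and no-Alu reactions, and fit each day separately against its own vehicle.

Next, divide day 7 copies by day 3 copies for vehicle and all doses, right up to the highest. If that ratio depends on dose, the late IC50 doesn't describe initial integration. If it is constant and you are above background, either curve will do. Readings near background can't decide this.

Day 3 hasn't been shown to be more accurate, but it precedes the divergence. Calculate your index from that IC50 and show both curves.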